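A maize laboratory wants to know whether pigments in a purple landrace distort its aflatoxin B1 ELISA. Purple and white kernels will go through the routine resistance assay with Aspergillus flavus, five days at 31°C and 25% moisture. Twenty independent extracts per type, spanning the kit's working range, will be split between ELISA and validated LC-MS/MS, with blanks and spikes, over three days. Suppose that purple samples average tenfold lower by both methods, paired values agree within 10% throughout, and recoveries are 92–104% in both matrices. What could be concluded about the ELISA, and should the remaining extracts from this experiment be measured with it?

An aflatoxin ELISA is ordinarily calibrated with clean standards and validated on common grain, where little in the diluted extract disturbs antibody binding or color development. Purple maize adds anthocyanins and other phenolics, so that assumption deserves the proposed test. A tenfold lower ELISA result alone could mean either less toxin or interference.

LC-MS/MS separates those explanations because it identifies the toxin by retention and mass, without an antibody or a color reaction. It can suffer ion suppression, but the method is validated, and two unrelated errors would have to match within 10% across twenty independent purple extracts. A loss shared by both methods, such as toxin binding to pigment, is opposed by recoveries of 92–104% in both matrices. Interference confined to low or high readings is also unlikely, since agreement holds throughout the working range, and three days of measurements make one fortunate run an implausible explanation.

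Dilution sets a boundary on the conclusion. Kernels inoculated and held warm and moist can accumulate enough toxin to require heavy dilution, which also dilutes the pigments, and five days of fungal growth may alter those pigments. The comparison would therefore not automatically cover lightly contaminated, unincubated grain assayed at minimal dilution. The remaining extracts raise no such difficulty, because they come from the same kernel types, incubation and extraction as those tested. The conditions under which agreement was shown are the conditions under which the kit would be used.

On the supposed results, the pigments do not materially distort the ELISA in this resistance assay, and the tenfold difference reflects a real difference in aflatoxin B1. Whether the pigments cause that lower accumulation is a separate question, since the two maize types may differ in many other traits. The remaining extracts should be measured by ELISA, using the same dilution procedure and working range, with no additional cleanup or validation.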